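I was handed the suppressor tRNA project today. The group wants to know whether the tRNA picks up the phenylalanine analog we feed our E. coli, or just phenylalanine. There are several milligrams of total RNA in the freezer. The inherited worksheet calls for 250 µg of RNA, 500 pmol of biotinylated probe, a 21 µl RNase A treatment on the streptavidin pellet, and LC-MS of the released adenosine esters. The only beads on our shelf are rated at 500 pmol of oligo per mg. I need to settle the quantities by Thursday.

My first job is sizing the pellet. Bead mass should be about 1.25 times the probe divided by capacity, which comes to 1.25 mg. I would normally round that up to 2 mg, but these beads stay in the digest. At 21 µl, a surplus can wipe out most of the signal, perhaps because the RNase works less well. I could miss a small analog peak and wrongly call it absent.

Even 1.25 mg is bulky, so I will try less probe before accepting it. With 200 pmol, the formula gives 0.5 mg. Cutting beads alone would leave probe, and the tRNA paired with it, uncaptured.

Should the peaks be faint, I will draw on the freezer stock and go to 500 µg of RNA. That ought to help, though it may not double them.

Support for these amounts is slim, and my beads may behave differently. I will run triplicates from one preparation at 0.25, 0.5 and 1 mg, correct for supernatant volume, and lock in the lightest pellet with near-best recovery. Tubes without RNase or with an unrelated probe must come up blank.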